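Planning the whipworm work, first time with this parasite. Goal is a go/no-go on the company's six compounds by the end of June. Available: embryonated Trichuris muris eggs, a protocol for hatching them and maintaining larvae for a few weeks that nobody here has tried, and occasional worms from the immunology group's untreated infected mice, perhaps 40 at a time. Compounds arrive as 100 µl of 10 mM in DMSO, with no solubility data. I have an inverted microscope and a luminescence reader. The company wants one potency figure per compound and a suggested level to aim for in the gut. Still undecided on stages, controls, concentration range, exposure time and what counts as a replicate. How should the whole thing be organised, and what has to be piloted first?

I'd get potency from freshly hatched L1 and confirm on the scarce mouse worms. Prolonged culture needn't hold up June.

1. Pilot hatching and 72-hour survival first, aiming for over 80% healthy controls. If hatching fails, try incubating eggs with E. coli at 37 °C.
2. Check for precipitation at 100 µM in medium over 72 hours. Aliquot the stocks, reserving half for confirmation.
3. Pilot motility scoring against heat-killed larvae. Use ATP luminescence only if it tracks larval number after washing away bacteria.
4. Run eight threefold dilutions from 50 µM, or the solubility limit, with about 30 L1 per 100 µl in triplicate. Include matched 0.5% DMSO and 100 µM levamisole, as albendazole performs poorly in vitro. Score blind at 24 and 72 hours.
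5. Repeat on three separate hatches, which are your replicates.
6. Test the best two on adults, singly in 1 ml, at three concentrations with five worms each, plus ten controls. Space these from the L1 EC50 to your highest usable dose, since host-reared worms may be much less sensitive than cultured larvae, though that's uncertain for whipworm. Repeat once. Try L1 failures at one high concentration before rejecting them.

Report the geometric mean 72-hour L1 EC50 with its confidence interval, and agree go criteria beforehand, perhaps below 10 µM with adult activity. Offer several times the adult EC90 as a provisional free caecal concentration, explaining that worms embed in the epithelium, so only mouse dosing can validate it.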